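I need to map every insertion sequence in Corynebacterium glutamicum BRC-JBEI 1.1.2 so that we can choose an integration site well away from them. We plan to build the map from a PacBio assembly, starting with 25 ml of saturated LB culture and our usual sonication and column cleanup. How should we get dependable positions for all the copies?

Near-identical insertion sequences can only be placed using DNA that reaches their unique flanks, and sonication breaks those links. Your isolate yields single-scaffold DNA with a Zymolyase recipe, though it contains no yeast glucan. Combine the pellet with 30 units of Zymolyase 100T and 2 ml of 2 mM EDTA, 250 mM NaCl, 5 mM DTT, 1 mg/ml RNase A, and Triton X-100, Tween-80 and SDS at 2% apiece. Follow 30 minutes at 50°C with 3 hours at 37°C, phenol-chloroform extraction and isopropanol precipitation. Assemble, locate the copies and choose your site from that map.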